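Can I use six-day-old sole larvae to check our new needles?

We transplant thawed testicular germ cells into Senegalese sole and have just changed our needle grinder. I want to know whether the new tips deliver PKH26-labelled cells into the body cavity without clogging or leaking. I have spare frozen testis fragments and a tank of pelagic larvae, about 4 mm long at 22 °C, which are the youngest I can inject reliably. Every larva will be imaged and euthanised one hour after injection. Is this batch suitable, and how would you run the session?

Yes, use the larvae you have. Recipient stage matters when donor cells must become incorporated in the gonadal region over the following weeks. For that purpose you would wait for the start of metamorphosis, around day 10 and 5.2 mm at 22 °C, because injecting the youngest larvae can more than halve success. Your experiment ends after one hour and asks only whether the suspension went in and stayed there. Gonadal incorporation plays no part in that result, so there is no need to delay.

1. Thaw and dissociate the spare fragments, then label the cells with PKH26. Keep your normal cell concentration, since a thinner suspension could hide a tendency to clog.
2. Inspect and number several new needles, confirming that their openings are 40–60 µm. Calibrate each to deliver about 13 nL. Include a needle from the old grinder if you still have one.
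3. Anaesthetise a few larvae at a time for one minute in seawater containing 75 mg/L MS-222.
4. Inject into the peritoneal cavity, alternating needles between small groups so that operator fatigue does not count against one tip. Note every blockage and any visible backflow.
5. Let the larvae recover in clean seawater, in a separate dish for each needle. Hold some uninjected siblings in the same way.
6. Image at one hour, viewing the siblings first so that you can recognise autofluorescence. Record whether the labelled cells are in the cavity, misplaced or absent, and then euthanise the larvae as planned.
7. For each needle, divide the number of larvae with cells in the cavity by the number injected. List injuries and deaths separately.

If the tips run freely and the cells stay in place, you have your answer. Record the figure as delivery success, since it says nothing about later colonisation.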